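A medicated patch must stick to skin and later come off whole. If its silicone adhesive is cured separately and pressed onto the acrylic drug layer, removal can leave the silicone behind, probably because set silicone grips acrylic little better than skin.

A filter coated with charged layers and molybdenum disulfide can likewise shed its coating in water unless briefly dried first, probably because contact with the support is too loose. Both joints survive assembly and fail afterwards.

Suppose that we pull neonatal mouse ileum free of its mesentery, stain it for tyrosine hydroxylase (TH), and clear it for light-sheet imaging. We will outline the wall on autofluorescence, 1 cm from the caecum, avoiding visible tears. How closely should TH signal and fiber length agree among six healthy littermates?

Here too, a layered object is stressed and then presumed whole. Wherever a joint gives way, only the remainder gets measured.

| Object | Layer at risk | Stress |
|---|---|---|
| Patch | Silicone | Removal |
| Filter | Coating | Immersion |
| Gut | Outer muscle with myenteric plexus | Dissection and processing |

Agreement may be poor. Any peeled segment will have less total signal and fiber length, and probably a lower mean, mimicking variation between pups.

Unlike floating film, this loss can be invisible by eye and barely apparent in micrographs. Reconstruct 3D surfaces from both channels, inspect every side for steps where muscle ends, and measure only where the myenteric and submucosal plexuses are both complete. The gut also has a separate problem, since bright incoming axon bundles inflate the mean and can survive an autofluorescence outline. Display TH and cut them out by their course from outside the wall.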